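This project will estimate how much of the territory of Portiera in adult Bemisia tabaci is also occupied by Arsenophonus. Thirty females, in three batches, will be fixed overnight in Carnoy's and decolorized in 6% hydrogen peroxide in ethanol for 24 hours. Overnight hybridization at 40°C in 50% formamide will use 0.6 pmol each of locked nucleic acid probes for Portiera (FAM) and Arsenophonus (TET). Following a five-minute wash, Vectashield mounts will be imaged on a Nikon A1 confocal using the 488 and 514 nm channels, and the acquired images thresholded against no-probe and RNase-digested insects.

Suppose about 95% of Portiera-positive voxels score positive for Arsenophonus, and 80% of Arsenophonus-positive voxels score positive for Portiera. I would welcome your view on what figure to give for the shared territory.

Taken at face value, the figure is 95%, since the question concerns the fraction of Portiera's territory that also contains Arsenophonus. The 80% answers the reverse question. Some overlap is plausible because both can live in the same bacteriocytes.

The difficulty is the dye pair. FAM absorbs maximally near 495 nm and emits near 520 nm, while TET absorbs near 521 nm and emits near 536 nm. The 514 nm line excites FAM appreciably, and FAM's emission extends well into the TET detection window. The 488 nm line also excites TET, so sequential scanning alone will not separate them. Portiera is abundant and rich in ribosomal RNA, making its signal bright enough that leakage could mark nearly all its voxels as Arsenophonus-positive even where Arsenophonus is absent.

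The controls cannot correct this, because no-probe and RNase-digested insects lack the bright signal that leaks. The 20% of Arsenophonus voxels without Portiera suggests that there is some real TET signal, but does not validate the overlap.

No figure for shared territory should be reported from these images. The 95% is probably inflated, and the true value could be far lower. Repeat with a well-separated pair, such as FAM and Cy5, scanned sequentially, and check insects hybridized with each probe alone in both channels. If the present probes must be kept, use spectral imaging and unmixing against single-probe references before calculating overlap.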